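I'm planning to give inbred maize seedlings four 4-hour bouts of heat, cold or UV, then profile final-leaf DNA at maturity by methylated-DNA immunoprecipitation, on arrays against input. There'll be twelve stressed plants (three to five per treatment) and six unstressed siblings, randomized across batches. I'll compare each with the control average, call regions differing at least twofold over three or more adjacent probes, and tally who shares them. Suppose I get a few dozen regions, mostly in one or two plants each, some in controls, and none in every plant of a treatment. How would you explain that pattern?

I begin in the seedling meristem, since the final leaf descends from cells that were there during the stress. A methylation change must survive many divisions and occupy much of that leaf to reach my tube. Transient changes and small sectors get lost or diluted. But a stable, programmed response should affect most cells in most treated plants, and that is what I would detect best.

Next the DNA is fragmented and precipitated. The antibody reports regional methylation density, and the array sees only sequences with usable probes, so single cytosines, sparse CHH changes and many repeats drop out. Copy-number differences largely cancel against input and should be rare in inbred siblings. These losses limit the scope of my conclusion, but they wouldn't scatter a strong shared response among individuals. Uneven precipitation could create some private calls, however, because neighbouring probes share fragments and their errors are correlated.

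Finally I apply the threshold. Could a common response hover near twofold and cross it in only one or two plants? If so, their treatment mates should be shifted the same way, which I can see in the unthresholded values. With calls also appearing in controls, I have little reason to expect that. Each control does contribute to its own reference, so it needs about a 2.3-fold difference from the other five to register as twofold on a log average. I would leave each out of its reference and compare calls per plant before reading anything into an excess under stress.

I would explain the pattern as background variation between plants, a mixture of spontaneous methylation changes and some measurement noise, with no evidence of a consistent stress-induced mark. These treatments apparently leave no large, reproducible change in the assayed regions of the final leaf, although subtle or transient effects remain possible.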